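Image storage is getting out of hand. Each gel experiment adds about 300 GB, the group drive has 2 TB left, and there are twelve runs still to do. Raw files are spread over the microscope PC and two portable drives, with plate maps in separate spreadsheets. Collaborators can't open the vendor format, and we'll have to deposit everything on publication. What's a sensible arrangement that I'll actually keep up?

Give the raw data one home on backed-up institutional storage, and request the space now. Twelve runs need 3.6 TB, so the group drive will fill during the seventh. Ask for about 6 TB plus your existing data. Failing that, buy a mirrored NAS with at least 12 TB usable and back it up elsewhere.

Use one folder per run, named by date and experiment ID, with subfolders for raw data, metadata and analysis. Save the plate map there as a CSV with one row per well and the same columns every time, including filename, cell line, treatment, dose and replicate.

Keep the vendor files as read-only masters. Collaborators can usually open them in Fiji with Bio-Formats. If not, export OME-TIFF on demand, since converting everything could double your storage. BioImage Archive is a good free destination for publication, so borrow its REMBI metadata fields for your template now.

The only habit to maintain is copying each run and its plate map on the day, ideally through a nightly robocopy or rsync job that doesn't propagate deletions. Clear the microscope PC only once two verified copies exist.

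Start with the next run, then move the backlog one drive at a time, comparing checksums. Do the portable drives first if they hold your only copies.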